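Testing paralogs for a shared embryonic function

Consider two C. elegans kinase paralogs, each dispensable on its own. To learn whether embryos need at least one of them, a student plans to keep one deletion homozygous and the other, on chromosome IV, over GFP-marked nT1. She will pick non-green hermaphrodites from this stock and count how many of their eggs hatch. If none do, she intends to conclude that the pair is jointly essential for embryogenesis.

That conclusion requires mothers from a second source. Among DNA repair mutants, mus-81; him-6 and slx-1; him-6 give no viable progeny when derived from nT1 stocks, but about 15–20% of their eggs hatch when they are derived from hT2 stocks. If nT1 itself is responsible, its effect reaches the broods of mothers that no longer carry it. The kinases may behave quite differently, and their zero could be real, but further eggs from the same stock cannot settle the matter.

The student should outcross the strain and obtain double heterozygotes with no balancer. She should single their offspring, let them lay, and identify the double homozygotes by genotyping. She then counts hatching in about ten whole broods, alongside homozygotes from the nT1 stock, and follows any larvae to see whether they mature and reproduce.

Meanwhile, a zero is reported as belonging to the nT1-derived animals. If the rebuilt line breeds, she should work with that line. She should call the pair jointly essential only if embryos fail to hatch by both routes.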